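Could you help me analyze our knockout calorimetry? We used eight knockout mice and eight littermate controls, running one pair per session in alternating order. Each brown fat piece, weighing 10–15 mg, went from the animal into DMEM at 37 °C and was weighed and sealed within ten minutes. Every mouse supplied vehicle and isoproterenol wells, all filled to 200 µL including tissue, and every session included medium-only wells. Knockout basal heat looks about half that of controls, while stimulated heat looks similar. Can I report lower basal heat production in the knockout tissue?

Readings like yours arise as living tissue consumes fuel in a sealed vial and releases heat. The vehicle wells reflect its resting activity, while the isoproterenol wells show what it can reach under adrenergic drive. Both biology and handling can affect the gap.

Handling becomes a concern when explants wait for hours on ice. Even in BIOPS, brown fat can then lose about half its basal heat despite rewarming, yet reach normal stimulated output. Tissue that must wait therefore belongs in nutrient-containing DMEM at 37 °C, for up to six hours.

Your pieces went directly into warm medium and were sealed within ten minutes. They were fresh and never chilled, so storage cannot explain your pattern. Go ahead with the ordinary analysis.

1. Exclude the equilibration period, which is roughly the first 45 minutes.
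2. Subtract each session's medium-only signal from its tissue wells.
3. Select one time window for all wells, ending before any cumulative heat curve flattens.
4. Divide the heat released in that window by tissue mass in grams. Your equal fill volumes already keep oxygen availability comparable.
5. Average replicate wells to obtain one basal and one stimulated value per mouse.
6. Calculate the log of the knockout-to-control ratio within each session, separately for basal and stimulated heat. Take the mean and its 95% confidence interval across the eight pairs, then convert back to ratios.
7. Plot absolute heat for both conditions. If you also give fold stimulation, explain that a smaller baseline raises it without any gain in stimulated output.

If the basal interval lies below one, report that knockout explants produce less basal heat. Give the stimulated interval too, so readers can see how large a difference remains possible there. You need no storage control and no repeat with different handling.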